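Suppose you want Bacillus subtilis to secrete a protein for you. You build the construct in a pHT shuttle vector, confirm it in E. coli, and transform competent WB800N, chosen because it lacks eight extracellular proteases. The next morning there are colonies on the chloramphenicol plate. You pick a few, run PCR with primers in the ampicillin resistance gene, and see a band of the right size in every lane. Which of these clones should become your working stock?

Keep only a clone from which you can recover free, intact plasmid, or, better still, move to a host without vector remnants. KO7 is one such host, and deleting wprA from it gives you the same eight protease deletions.

The reason is missing from the usual genotype. WB800 and WB800N have a pBR322-derived plasmid integrated at ispA, with bla, the ColE1 origin, much of tetA, and cat. In WB800N, neo interrupts cat, but the sequence on either side remains. So your band should appear even in cells you never transformed.

What about the resistance? Competent cells take in linear single strands, and they usually need a rare multimer to rebuild a plasmid. Shared sequence gives them another option, which is recombination with the chromosome. They may gain just the marker, or your cassette too, and then make little or no protein.

If you stay with WB800N, restreak several colonies and put untransformed cells through every test beside them. Amplify across a vector-insert junction, remembering that an integrated cassette also passes. Patch onto neomycin. Sensitivity suggests that vector cat replaced the interrupted copy, although resistance cannot clear a clone.

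Now comes the deciding test. Treat the cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, miniprep them, and run uncut and digested DNA beside your original plasmid. You want free plasmid and every expected fragment, with neither in the host lanes. If there is too little to see, transform the preparation into E. coli and digest several recovered plasmids. Trust that less, because rare excised circles also transform.

Freeze only the clones that pass, and recheck after expression cultures or any fall in yield. If an additional integrated copy would matter, test chromosome-vector junctions or assemble the genome de novo. The chromosomal insert is well established, but I cannot tell you how often vectors recombine there, so test your own clones.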